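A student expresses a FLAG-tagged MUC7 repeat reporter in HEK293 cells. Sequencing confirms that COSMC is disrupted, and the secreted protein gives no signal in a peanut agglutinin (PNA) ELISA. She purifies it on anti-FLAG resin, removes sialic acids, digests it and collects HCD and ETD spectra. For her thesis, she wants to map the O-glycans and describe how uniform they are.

The usual choice is to search for Tn alone, but that makes every identified glycan Tn, whatever else the sample holds.

**1. What else should she search for, and why?**

She should include core 1. COSMC only helps the synthase fold, and traces of its product can remain in PNA-negative protein. She should allow variable HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) from the outset, in any combination across all serines and threonines.

**2. How can she tell whether her reporter really carries it?**

Findings conflict between labs, so she must test her own material. She should seek precursors 162.0528 Da heavier than their all-Tn counterparts, with an HCD ion at m/z 366.140. ETD must then position the sugars, because core 1 plus a separate Tn weighs the same as one galactosylated core 3. Unresolved positions are reported as ambiguous.

**3. What should change if core 1 is unacceptable?**

She should disrupt C1GALT1 and check the new reporter. Some synthase might fold without COSMC, an untested explanation, but a complete C1GALT1 knockout leaves none to fold.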